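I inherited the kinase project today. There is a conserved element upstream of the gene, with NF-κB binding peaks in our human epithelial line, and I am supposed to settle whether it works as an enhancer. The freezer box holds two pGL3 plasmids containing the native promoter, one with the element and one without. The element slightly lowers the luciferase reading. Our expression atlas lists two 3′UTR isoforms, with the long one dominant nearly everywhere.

Before repeating anything, I should ask what these plasmids can detect. pGL3 ends in the SV40 late polyadenylation site, which processes almost everything. Our gene's proximal site is probably weak. If the element helps cleavage there, these plasmids would miss it. That idea rests on very few examples, but two more clones will test it.

I'll call the existing control A and the enhancer plasmid B. Exchanging their entire SV40 site for about 100 base pairs around our proximal site, with both flanking processing elements, gives me C and D. After equimolar transfection and normalization, B/A tells me about transcription and (D/B)/(C/A) about processing. B is already a little low, which flatters that second ratio, so I need D/C to show a real gain.

If it does, I'll look for less read-through by qPCR and exclude changes in half-life or start site. Then I'll delete the element and measure long-isoform and total mRNA, with and without TNF to activate NF-κB. I shouldn't promise more protein, since only the isoform balance might change.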